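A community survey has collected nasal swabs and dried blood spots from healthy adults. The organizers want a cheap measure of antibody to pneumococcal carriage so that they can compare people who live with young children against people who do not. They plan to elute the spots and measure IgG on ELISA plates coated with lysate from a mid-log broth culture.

Follow an antibody from nose to well. It is raised against bacteria living in aggregates and biofilms, is recovered from the spot, and produces signal only if its target is on the plate. Broth-grown cells make a different mix of proteins, so some targets are scarce. Total signal can therefore understate the response, and a household difference involving those targets can disappear.

It follows that the coating should also represent biofilm growth. Choose a strain that forms a strong biofilm by crystal violet staining, since a poor former adds little. Grow it undisturbed in a polystyrene dish for 24 hours, wash gently, and collect the adherent cells. Lyse these and mid-log cells identically, and coat separate wells at 2 µg/mL protein. Run every eluate and negative control on both at an unsaturated dilution. Report both background-corrected signals and the biofilm-to-broth ratio, distrusting ratios when broth signal nears background.

The supporting evidence is limited and comes from serum, so pilot some eluates first. Examine both coatings before declaring the households alike.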